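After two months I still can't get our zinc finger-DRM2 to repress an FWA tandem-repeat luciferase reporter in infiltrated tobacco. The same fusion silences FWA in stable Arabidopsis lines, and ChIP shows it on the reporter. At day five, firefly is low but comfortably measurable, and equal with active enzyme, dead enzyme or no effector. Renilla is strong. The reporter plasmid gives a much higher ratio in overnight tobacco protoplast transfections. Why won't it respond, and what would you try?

I suspect the leaf has already methylated and silenced the reporter, leaving DRM2 little to repress. FWA repeats are an efficient target for de novo methylation when introduced by Agrobacterium. Low firefly without any effector, strong Renilla and a much higher ratio in overnight protoplasts all fit, although that comparison also changes cell state and delivery.

I'd try removing methylation. Put the human TET1 catalytic domain on the same zinc finger and compare active and dead versions on opposite leaf halves, with a no-effector patch. A rise in firefly only with active TET1 would indicate that methylation is already repressing the reporter. No rise is inconclusive unless methylation actually fell.

While you clone that, infiltrate the reporter alone beside a version with the repeats deleted, and read both on days two, three and five. Bisulfite sequence the repeats early and late, using isolated nuclei and individual reads because Agrobacterium plasmid dilutes the methylated fraction. There are three likely outcomes.

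- If the ratio falls as the repeats gain methylation, or is already low with methylated repeats, host silencing is the likely cause. Deliver the effector a day ahead and read 36 to 48 hours after adding the reporter. If methylation is already high by then, switch to a nonrepetitive, moderately active promoter carrying your zinc finger sites.
- If the ratio is always low and the repeats stay unmethylated, the promoter is probably just weak in intact leaves. Compare it with a promoterless reporter, since measurable firefly could be readthrough that DRM2 cannot repress. An upstream terminator and an added enhancer should give you a usable range.
- If the promoter is clearly active and stays unmethylated even when you add active DRM2, the fusion may need more time or work poorly with tobacco partners. ChIP only establishes binding. Try the same zinc finger on MQ1, which needs no plant partners, as a positive control.

Also compare mock-treated and M.SssI-methylated reporter in your protoplasts. Strong repression shows that the construct can respond to methylation, particularly if you methylate only the promoter and ligate it back. You can then try active versus dead DRM2 fusion there for 48 hours, though that may be too brief for DRM2.

If neither system gives a window, use stable Arabidopsis reporter lines in an fwa background, selecting ones that still express well before introducing the effector.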